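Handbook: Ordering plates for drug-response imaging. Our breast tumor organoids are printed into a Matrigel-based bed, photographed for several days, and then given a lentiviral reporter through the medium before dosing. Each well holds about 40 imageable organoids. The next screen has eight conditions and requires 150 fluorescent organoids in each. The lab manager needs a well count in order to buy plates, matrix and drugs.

1. Specify the bed first, because it dominates the count. Mix packed 0.5 wt% alginate microgels 1:1 with Matrigel at 4 °C. Pure Matrigel, once set, gives so little transduction that extra wells are no practical remedy.
2. Print at a uniform shallow depth, since buried organoids grow poorly, and set at 37 °C for 5–10 minutes.
3. Budget for a positive fraction of 0.8–0.9. Reasoning from Matrigel's barrier or bulk alginate's tight mesh would inflate the order more than tenfold, as neither predicts access through this composite.
4. Calculate wells as organoids needed ÷ (imageable organoids per well × positive fraction). Here, 150 ÷ (40 × 0.8) rounds up to five per condition, or 40 wells before controls.
5. Pilot dose and exposure with pure Matrigel, suspension-transduced and vector-free controls, then recalculate before ordering. The starting fraction rests on one organoid type and one reporter.
6. Check labeling within organoids, because this calculation counts partly labeled ones. If the readout requires uniform labeling, transduce in suspension and select before printing.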